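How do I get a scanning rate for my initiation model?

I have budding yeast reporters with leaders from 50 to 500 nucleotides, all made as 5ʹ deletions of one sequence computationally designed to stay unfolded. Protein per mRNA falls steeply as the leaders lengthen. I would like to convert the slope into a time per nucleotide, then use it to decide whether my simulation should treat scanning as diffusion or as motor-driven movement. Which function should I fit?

The usual approach is to fit inverse output against length or length squared, but that assumes distance is all that differs between constructs. Designing against base pairs can load a leader with short cytosine-rich motifs reported to repress initiation. In nested deletions, motif count tracks length, so your fit would turn repression into travel time. Your deletions also change the sequence that recruits the ribosome.

This can make a loss of about twofold look more like eightfold, so repair the input before fitting anything.

1. Count repressive motifs in each leader. The expected count is about length times the product of the motif's base frequencies, so steady composition is no protection. Tabulate composition and adenine-rich tracts too, since the tracts mildly raise output.

2. Rebuild with a shared first 45 nucleotides and a shared start codon context, varying only the middle. Exclude the motifs and upstream start codons, including from fixed ends and joins. If you have no motif list, disallow neighboring cytosines, which is untested but eliminates both suspect motifs. This rebuild matters most. Control both motifs and cap end, because their separate contributions are unknown.

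3. Mutate and select the longest leader for low pairing and varied short subsequences, using a partition function over the entire mRNA. Continue until it is almost wholly unpaired, then recheck each shorter version.

4. Make an independent design at one length to catch sequence quirks, and a control with a stable hairpin far from the cap to confirm dependence on scanning.

5. Map transcript starts and remeasure protein per mRNA. If you see a drop far beyond twofold, a plateau or a rebound, search the added segments and replace suspect ones at equal length. Twofold is only a guide from one reporter in normal growth.

If the new curve is shallow, scanning is probably not rate limiting. Its slope then won't give you a scanning rate or choose between diffusion and a motor, so keep both options in your simulation.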